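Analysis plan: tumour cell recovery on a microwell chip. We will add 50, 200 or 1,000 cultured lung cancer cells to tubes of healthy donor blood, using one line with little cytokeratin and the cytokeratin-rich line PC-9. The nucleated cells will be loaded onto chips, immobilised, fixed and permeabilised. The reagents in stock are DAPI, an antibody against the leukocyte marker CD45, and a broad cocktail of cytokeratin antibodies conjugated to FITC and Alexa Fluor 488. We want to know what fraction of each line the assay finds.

We will detect cytokeratin indirectly, with unlabelled antibodies followed by a fluorescent secondary. With low-cytokeratin lung lines spiked into blood and read on microwell chips, the conjugated cocktail misses about nine cells in ten, whereas indirect staining finds roughly half to three-quarters. PC-9 stains adequately either way, so validating on it alone would hide the loss.

Staining will take place at room temperature in PBS with 1% BSA and 0.05% Tween 20. Both antibody solutions will contain Fc receptor block at 1:10.

1. Before spiking, label each line with a fixable tracker dye in a spare channel. Keep the lines in separate tubes.
2. After permeabilisation, incubate for 30 minutes with unlabelled cytokeratin clones CK3-6H5, AE1 and AE3 at 5 µg/mL. Wash three times.
3. Incubate for 20 minutes with subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL. Wash three times. Clone 5B1 is IgG2a. A mouse IgG1 against CD45 would bind the secondary and make leukocytes look cytokeratin-positive.
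4. Set thresholds on unspiked blood and on controls without primary antibody.
5. Count nucleated, cytokeratin-positive, CD45-negative cells, and divide by the number added to obtain overall detection.
6. Also report tracker-positive cells divided by cells added, and the fraction of tracker-positive cells called cytokeratin-positive. These figures separate cells lost in handling from cells present but unstained.

We expect to miss a quarter to a half of the low-expressing cells even so, for reasons that remain unsettled. If many tracker-positive cells are absent, we will improve recovery first. If PC-9 scores poorly, we will troubleshoot staining and imaging. Otherwise, we will report the indirect counts for each line separately and quote the low-expressing line when stating the assay's sensitivity.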